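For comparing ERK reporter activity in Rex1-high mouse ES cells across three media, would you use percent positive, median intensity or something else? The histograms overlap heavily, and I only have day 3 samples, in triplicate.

Use median intensity within the Rex1-high gate. With heavily overlapping histograms, percent positive depends mostly on where you draw the line, so it's better kept for a distinct second peak. If you see a shoulder or tail, add the 90th percentile.

Take one median per replicate, ideally from at least 5,000 live singlets, and plot all three points per medium beside representative histograms. Report fold changes with confidence intervals, using ANOVA on the log medians and blocking by experiment if they were run separately. Don't test pooled cells, since almost any shift will come out significant. If your triplicates are wells from one plating, treat the result as descriptive until repeated.

Apply the same Rex1 gate throughout and report the fraction inside it, because the media may change which cells qualify. ERK promotes differentiation, so a medium could look low because its most active cells have left the gate. Look for a larger, reporter-bright Rex1-low population in the same files, which would suggest this without proving it. Check forward scatter too, as larger cells tend to be brighter. A shift that survives within a narrow size and Rex1 window is much more convincing.

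Day 3 alone supports a comparison at that time, though it can miss early responses and pulses. Next time, check the ranking with phospho-ERK, including a sample before Rex1 falls. Include reporter-negative cells in each medium and a control given 1 µM PD0325901 for 24 hours to define the floor. All this assumes a transcriptional reporter. A FRET sensor needs an emission ratio, and a translocation reporter needs imaging.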